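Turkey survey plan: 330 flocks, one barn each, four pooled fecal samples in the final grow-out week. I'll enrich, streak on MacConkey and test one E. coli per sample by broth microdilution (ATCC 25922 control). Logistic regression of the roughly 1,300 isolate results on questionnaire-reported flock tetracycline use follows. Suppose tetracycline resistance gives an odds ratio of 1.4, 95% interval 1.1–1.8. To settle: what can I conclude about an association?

I have roughly 1,300 isolates, but tetracycline use varies across only 330 flocks. The four isolates from a barn share litter, poult source, management and circulating strains, and enrichment of pooled feces may recover the same clone repeatedly. Ordinary logistic regression treats them as independent. That error would tend to cancel if I compared treated and untreated birds within a barn, but here all four share one exposure, so the interval will be too narrow.

How much would it take to matter? The log odds ratio is about 0.34, and the interval implies a standard error near 0.126. With four isolates per flock, the variance grows by about one plus three times the within-flock correlation. A correlation of 0.1 gives an interval of roughly 1.06 to 1.85, a correlation of 0.3 gives 1.0 to 2.0, and 0.5 gives 0.95 to 2.1. The tipping point is therefore near 0.3, which is quite plausible for repeated samples from one barn. I can neither dismiss it nor assume it is exceeded.

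I also wonder what else distinguishes treated flocks. Company, hatchery, illness and other drugs could influence both use and resistance, and could plausibly produce an odds ratio this modest. That limits a causal reading, although it would not erase a descriptive association. The ATCC control verifies the susceptibility test and addresses neither issue.

So I can say that the estimate points towards about 40% higher odds of resistance in flocks reporting use, but I cannot yet claim that the association excludes no effect. I would refit with flock-clustered standard errors or generalised estimating equations, accounting for shared farms or companies where relevant. The estimate should stay near 1.4, with a wider interval whose lower limit is close to 1. Only that refit will show which side it falls on.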